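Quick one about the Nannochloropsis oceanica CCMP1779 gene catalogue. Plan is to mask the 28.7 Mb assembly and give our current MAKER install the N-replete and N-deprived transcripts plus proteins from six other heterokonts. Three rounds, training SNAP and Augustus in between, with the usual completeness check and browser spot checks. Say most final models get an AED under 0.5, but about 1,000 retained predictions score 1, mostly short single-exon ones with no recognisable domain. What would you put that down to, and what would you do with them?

An AED of 1 means that a model has no agreement with the evidence MAKER used. Such models normally survive because keep_preds is enabled, so these are unsupported SNAP or Augustus calls. Short, single-exon and domainless is the typical profile of chance open reading frames, which arise readily in fairly GC-rich sequence, with some unmasked repeat fragments mixed in.

One concern is that real genes could share this profile. Nannochloropsis is relatively intron-poor, and MAKER by default disregards unspliced transcript evidence. An expressed, intronless gene without a close homologue could therefore score 1. Changing the overall interpretation would require hundreds of these loci to show convincing transcription, which is quick to check by examining the single_exon setting and read coverage.

Lineage-specific genes that are silent in both nitrogen conditions could also be missed, since the other heterokonts may be distant relatives. Some probably exist, but being short and lacking transcripts, homologues and domains together makes a false prediction more likely for any given model.

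The likeliest explanation is therefore ab initio overprediction, with a minority of real genes. Keep models with AED below 1, and rescue those scoring 1 that have a credible non-transposon domain, a conserved reading frame in another Nannochloropsis, or clear expression distinct from neighbouring UTRs. If unspliced evidence was excluded, rerun with single_exon=1 before filtering. Move the remainder to a separate low-confidence file, exclude them from the headline gene count, and confirm that completeness does not fall.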